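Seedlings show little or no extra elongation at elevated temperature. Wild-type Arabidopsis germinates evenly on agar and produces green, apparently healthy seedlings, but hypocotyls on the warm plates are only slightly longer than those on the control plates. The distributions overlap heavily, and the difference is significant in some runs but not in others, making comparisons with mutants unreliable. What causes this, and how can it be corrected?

The likeliest cause is too much light for your growth schedule. Light suppresses hypocotyl elongation through phytochrome B and cryptochrome 1, which restrain PIF4. In long days or continuous white light, seedlings warmed from germination can look healthy but barely respond at 100 µmol/m²/s, and even moderate light weakens the response. Either dim to about 10 with neutral mesh, accepting taller controls, or stay near 100 and grow everything cool for four days before shifting half for four more. Eight-hour days can also work in bright light without a cool start. These intensities are starting points, since lamps differ and blue-rich LEDs can be particularly suppressive. Measure at plate level and match the cabinets.

Next, the temperature difference may be smaller than the displays suggest. Lamps can warm the control plates, and a comparison that is really 24 versus 26 °C will give marginal results. Log the temperature inside a dummy agar plate on each shelf for a full day and night, and adjust to a true 20 and 28 °C. Check that the warm programme has no night setback, and stay below about 30 °C to avoid heat stress.

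The treatment may also be too short or too late, since hypocotyls eventually lose their capacity to elongate. Stratify for three days, start warming by about day four, and allow four days of warmth. Half-strength MS without sucrose is a good starting point. Keep the medium and photoperiod fixed because both affect the response.

To distinguish these causes, check the temperatures first, then run wild type at both temperatures from germination under your present light and at about 10, plus an unshaded set given the cool start. If either change restores the difference, light and schedule were mismatched. Col-0 should roughly double in length or better, while a pif4 mutant should respond much less. If the response stays weak, try short days and a fresh, verified wild-type stock.

Resume mutant comparisons once wild type responds well twice running. Stick to one regime, since a mutant such as cry1 can respond more than wild type in one and less in another. Measure 20 to 30 seedlings per group from scans, with wild type on every plate, and test the genotype by temperature interaction across at least three runs. Adding seedlings is a poor substitute for widening the response.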